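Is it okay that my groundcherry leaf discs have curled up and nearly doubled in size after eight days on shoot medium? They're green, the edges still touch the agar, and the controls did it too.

Yes, that's normal. Leaf discs commonly swell and curl in the first week or two on shoot medium, because the cytokinin encourages growth and the two faces of the leaf expand unevenly. Green tissue and controls doing the same thing are both reassuring.

What matters is that the cut edges touch the agar, since that's where most callus and shoots will form, and yours do. If a disc lifts clear, nudge it back down with sterile forceps without burying it. One that's too curled to sit properly can be cut in half at the next transfer. Keep the same side facing up.

Move them to fresh medium at about two weeks and every two to three weeks after that, leaving a centimeter or so between discs as they grow. If you're using selection, good contact matters even more, because lifted tissue gets less of the selective agent and can produce escapes. Early greenness doesn't yet tell you which discs are transformed.

You'll probably see bumpy callus along the edges over the next week or two, with buds following at roughly three to six weeks, depending on the genotype. A little browning at the cuts is fine. If the tissue turns glassy and waterlogged, switch to breathable tape and keep condensation down. Otherwise, carry on as you are.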